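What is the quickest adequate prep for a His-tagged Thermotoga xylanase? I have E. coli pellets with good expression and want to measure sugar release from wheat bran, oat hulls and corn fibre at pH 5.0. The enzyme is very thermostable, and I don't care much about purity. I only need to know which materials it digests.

Most people would heat the neutral lysate and keep the supernatant. However, enzyme that survives this can still largely precipitate in acid, making digestible materials look resistant. Skip the heating, bind clarified lysate to nickel or cobalt resin, wash with neutral buffer and elute at pH 7.4. Acidify only as you assemble reactions. Evidence for this problem comes from just one other enzyme, so test either prep: hold some without fibre at assay pH, concentration and temperature for the full duration, centrifuge, and compare pellet and supernatant by SDS-PAGE. Also confirm that it digests xylan.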